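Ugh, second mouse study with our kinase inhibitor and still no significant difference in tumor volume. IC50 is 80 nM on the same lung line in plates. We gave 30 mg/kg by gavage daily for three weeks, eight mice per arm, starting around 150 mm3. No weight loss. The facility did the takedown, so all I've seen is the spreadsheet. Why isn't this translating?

My best bet is that too little free drug reaches the tumor for long enough. Plates provide constant exposure, whereas mice can clear an oral dose within hours. I'd consider these causes in order.

1. Exposure is inadequate. Dose tumor-bearing mice and collect plasma and tumor at 1, 4, 8 and 24 hours, three per time point plus vehicle controls. Compare unbound concentrations with your 80 nM. If they fall short, improve the formulation, dose twice daily or escalate after checking tolerability.

2. The target isn't staying inhibited. Snap freeze part of those same tumors and blot for a downstream phosphoprotein. Early suppression followed by recovery suggests more frequent dosing if drug levels have fallen, or a combination to block feedback if they haven't.

3. The studies missed a modest effect. Eight per arm reliably detects only large differences. Plot individual curves and analyze log volumes over time, including study as a factor. A similar trend in both would justify larger groups.

4. The tumor doesn't depend on this kinase in vivo. Sustained inhibition without slower growth points here. Check that knockdown reproduces the drug's effect in culture, then try another dependent model. Before switching, compare viable cancer area on whole sections from both arms, since fluid, necrosis or stroma can occasionally hide cell loss from calipers.

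Hold off on a third efficacy study until you have that time course. Ask the facility today for any saved tissue, the last dose time, and how the drug was prepared, since a settling suspension can quietly underdose mice.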